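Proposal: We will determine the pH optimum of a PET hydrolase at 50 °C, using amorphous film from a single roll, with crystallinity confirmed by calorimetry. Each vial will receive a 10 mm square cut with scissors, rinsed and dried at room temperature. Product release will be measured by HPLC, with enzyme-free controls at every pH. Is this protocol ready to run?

Review: Alkaline buffer might release product unaided, but the enzyme-free controls account for that.

The substrate is reduced in size and characterized only by crystallinity, a combination that can conceal changes made during preparation. When amorphous PET is ground, some mobile material can become rigid and less digestible at constant crystallinity, probably through frictional heat. Detecting this means comparing the height of the heat-capacity step at the glass transition before and after grinding.

That change arises where the polymer is worked, and here nothing is ground. Scissors disturb only a narrow edge, leaving the faces as supplied. The squares therefore represent the film, and the authors should proceed with their existing crystallinity check.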